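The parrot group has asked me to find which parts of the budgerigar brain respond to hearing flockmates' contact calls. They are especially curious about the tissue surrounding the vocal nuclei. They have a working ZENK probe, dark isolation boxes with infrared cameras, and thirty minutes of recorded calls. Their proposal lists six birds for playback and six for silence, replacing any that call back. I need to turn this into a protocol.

A budgerigar that doesn't answer may still climb, hop or flap. Movement induces ZENK beside the vocal nuclei, exactly where they want to look, so playback versus silence could mislabel that tissue. I can't rely on darkness to prevent this. Measured stillness has to govern who counts and how many we test.

First, I'll pilot the calls and estimate p, the proportion remaining awake, quiet and still. Retaining six takes about 6/p birds. For zebra finches, one would plan on losing half or more, but that guidance is thin and may not transfer to parrots. I'll pencil in at least twelve for playback until the pilot is done.

Second, a scorer unaware of treatment will tally hops, steps and wing movements for every bird, covering the session and the previous hour.

Third, since no validated threshold exists, I'll derive one from resting controls before anyone sees sections. It applies to both groups, because restless controls make noise that activates their own auditory areas. I'll report exclusions and note that calm birds may be less responsive.

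Fourth, I'll process movers as their own group, adding birds that move without playback if possible.

Fifth, I'll measure vocal nuclei, auditory borders and neighboring movement areas separately in serial sections, since they can lie very close together.

Sixth, I'll plot each region against movement and try log(expression) = a + b × log(1 + movements) + c × playback, which allows for a flattening response. It can distinguish the two effects only if the groups overlap in movement.

Seventh, I'll inspect the anterior striatum and cerebellum, especially lobule VI, and recheck the video of any still bird showing induction there.

I'll call a region hearing-responsive when still listeners exceed still controls. Labeling confined to movers is movement-associated, whether from motor commands or bodily feedback. Some tissue may respond to both hearing and movement, so I won't mask movement areas wholesale, and weak auditory responses could still escape us.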